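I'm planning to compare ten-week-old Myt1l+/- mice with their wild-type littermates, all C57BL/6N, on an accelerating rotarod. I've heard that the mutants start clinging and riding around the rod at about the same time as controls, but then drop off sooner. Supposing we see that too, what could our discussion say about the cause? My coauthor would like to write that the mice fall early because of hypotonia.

That result would tell you when the gap arises, which is not enough to name hypotonia. The deficit probably reflects reduced ability or motivation to stay on. Low tone and greater weight are both possible explanations, and poor balance after a rotation could also bring earlier falls.

First establish the timing. Log the first complete passive rotation, let the trial continue to a fall or 300 seconds, and record that time and the rotation count. If a mouse never rotates, enter zero turns and use its end time for both endpoints. Compare genotypes at each, and call the early phase unaffected only if its confidence interval excludes a meaningful deficit.

Then compare same-sex mice of similar weight. If the late gap vanishes, suspect weight. If it persists, test grip and beam walking before naming a cause.

With the supposed rotarod result alone, write: "Heterozygotes fell sooner, with the difference arising mainly after the first passive rotation." Present tone as one candidate, and put the weighing and follow-up tests in your schedule now.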